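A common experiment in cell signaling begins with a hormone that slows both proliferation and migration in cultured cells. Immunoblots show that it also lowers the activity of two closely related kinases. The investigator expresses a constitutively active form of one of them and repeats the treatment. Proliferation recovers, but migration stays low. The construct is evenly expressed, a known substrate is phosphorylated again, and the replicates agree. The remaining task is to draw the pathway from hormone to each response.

Two kinases were inhibited, and only one was restored. Related isoforms often divide their work, so migration may depend on the one that is still switched off. Recovered proliferation looks like a positive control that justifies placing migration on another pathway, but it validates the construct only for that isoform's own outputs. Neither replication nor a shared substrate settles the matter.

Knock down each isoform separately, confirm that its relative is spared, and measure both responses together. If the work is divided, proliferation will follow the supplied isoform and migration the other. If neither knockdown affects migration, combine them to test redundancy.

Next, knock down the receptor and the kinases' shared upstream regulator, in turn, during treatment. A weaker hormone response places migration downstream of them. Also apply two distinct family-wide inhibitors without hormone. If these tests agree, the second isoform is the likely mediator, which you can check by expressing its active form during treatment.

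Favor a separate pathway if verified family-wide inhibition spares migration or restoring both isoforms still fails. Until then, leave that arrow unassigned.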